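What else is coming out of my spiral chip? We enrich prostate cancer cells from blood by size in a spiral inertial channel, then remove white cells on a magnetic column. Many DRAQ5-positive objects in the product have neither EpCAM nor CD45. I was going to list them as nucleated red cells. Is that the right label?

Best answer: Probably not for most. Bare nuclei can far outnumber erythroblasts here, because they sort with nucleated cells but lack the antigens your beads and antibodies need. Add fluorescent concanavalin A, titrated on isolated nuclei and intact cells, since surfaces bind it too. Score bare nuclei as lectin-positive and negative for tumor markers, CD45/CD16, glycophorin A and CD41. With leukocytes, erythroblasts and megakaryocytes, they can explain over 90% of background. Evidence across devices is thin, so measure your own proportions and confirm missing cytoplasm in brightfield.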